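A cell biologist would naturally assume that an empty delivery particle does nothing. Yet the lipid-protein nanodisks that carry signalling proteins to mouse blood progenitors can increase cell numbers with no cargo aboard, for unknown reasons. Comparing loaded disks with buffer then exaggerates the cargo's effect. Anything delivered to only one group can contribute to the difference.

Keep this in mind when preparing reference tissue.

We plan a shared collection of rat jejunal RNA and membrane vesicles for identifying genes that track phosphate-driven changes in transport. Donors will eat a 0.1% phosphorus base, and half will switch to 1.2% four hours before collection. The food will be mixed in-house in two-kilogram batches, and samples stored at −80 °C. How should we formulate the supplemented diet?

The salt is our delivery particle. A dihydrogen salt would acidify the food, and a sodium control would not correct that. Acidic diets can produce a rise in uptake that has not been reproduced at matched pH, so genes tracking it could be mislabelled as phosphate-responsive. Results vary among labs, acid's role is unproven, and effects on RNA are only a suspicion. Because a salt cannot be emptied like a disk, match diet pH with a blend.

1. Start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram.
2. Prepare identical water slurries of every finished diet, including the base, and adjust the diets to pH 7.2.
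3. Balance sodium and potassium, and check the donors' urine pH and blood bicarbonate.
4. Before banking, compare uptake on base, blended and NaH2PO4-only diets. Treat a rise confined to the last as a formulation effect, and build the collection from the matched pair.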